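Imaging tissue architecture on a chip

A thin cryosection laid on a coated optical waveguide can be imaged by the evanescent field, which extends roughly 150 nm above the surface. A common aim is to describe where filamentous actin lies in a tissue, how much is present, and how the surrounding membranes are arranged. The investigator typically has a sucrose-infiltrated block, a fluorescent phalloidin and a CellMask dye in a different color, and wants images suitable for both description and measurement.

Although their colors are compatible, these two stains belong on different sections. Used together, they leave dense bright deposits of actin label that can be counted as real structures. Phalloidin alone does not do this. Both its Atto647N and Atto565 conjugates are affected, so the fault lies with the pairing.

Place consecutive sections on separate chips and wash out the sucrose-methylcellulose thoroughly. Incubate one with phalloidin (about 1:100) and the other with CellMask (1:2,000) in PBS for 15 minutes at room temperature. After washing, counterstain the nuclei of both so that regions can be matched. Such pairs reveal tissue organization, but cannot resolve fine colocalization.

Membrane dyes bring a second difficulty, which is that they adhere to the chip. Before acquiring the membrane image, send excitation light through the waveguide until the glow beside the tissue settles.

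Support for the pairing effect is limited and qualitative, and it has not been shown on glass coverslips. It can be checked by imaging singly and doubly stained sections with the same settings.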